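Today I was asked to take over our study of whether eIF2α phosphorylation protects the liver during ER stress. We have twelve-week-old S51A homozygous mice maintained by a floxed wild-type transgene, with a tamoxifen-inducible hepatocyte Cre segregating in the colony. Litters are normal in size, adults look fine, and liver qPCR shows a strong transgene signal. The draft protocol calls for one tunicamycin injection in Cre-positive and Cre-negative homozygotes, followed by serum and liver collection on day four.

I should use Cre-negative heterozygous transgene carriers as the littermate controls and treat rescued homozygotes as possible partial mutants. An endogenous wild-type allele matters here because a rescue sufficient for everyday life can fail fatally at a normally sublethal dose. With both drafted groups injured, I would undervalue phosphorylation, and day four might leave me no homozygotes to sample.

Even a nearly tenfold rise in mRNA can add less than half again as much protein. I'll measure liver eIF2α against nontransgenic mice and convert that fold change, R, to a wild-type share with (R − 1)/R. This is only a rough warning, as it assumes steady S51A abundance.

My pilot will cover all four days in homozygous and heterozygous carriers, with and without Cre, all given tamoxifen. I'll monitor frequently, apply humane endpoints, and assess phospho-eIF2α, CHOP, ALT, AST, TUNEL, and cleaved caspase-3. Main collection moves provisionally to 24 hours or earlier, and later sampling needs a lower-dose pilot.

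Evidence for this failure is narrow, so our line may cope. I'll believe that if its signaling, injury, and survival match the heterozygotes'.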